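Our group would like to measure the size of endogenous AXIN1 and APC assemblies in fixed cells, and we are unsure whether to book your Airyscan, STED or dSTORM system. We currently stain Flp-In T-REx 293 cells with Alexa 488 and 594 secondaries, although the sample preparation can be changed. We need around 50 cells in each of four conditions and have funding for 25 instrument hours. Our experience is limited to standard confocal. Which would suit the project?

I'd book STED, starting with a short pilot, but check your cells first. 293 lines carry adenoviral E1B-55k, which can gather endogenous AXIN1 and APC into a perinuclear aggregate 1 to 4 µm across and inflate your sizes. Not every culture shows these, and position alone won't identify them, so co-stain AXIN1 and E1B-55k on your confocal. If they share bodies, I'd switch to a line with intact Wnt signaling and no E1B-55k.

Native AXIN1 and APC assemblies are likely to be near or below Airyscan's resolution of roughly 120 to 140 nm, whereas STED typically reaches 40 to 60 nm and feels much like confocal to use. At 20 to 30 minutes per field, dSTORM would probably exceed your budget for 200 cells.

1. Validate both antibodies against knockdown or knockout cells on your own confocal first, since nonspecific spots look just like small assemblies.
2. Keep Alexa 594 and replace 488 with STAR RED or STAR 635P. Both channels can then share a 775 nm depletion laser, which keeps them aligned. Confirm that line when booking.
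3. Grow cells on coated #1.5H coverslips, fix in 4% PFA for 15 minutes and mount in ProLong Diamond without DAPI.
4. Allow three hours for training and the pilot, 18 for acquisition and four in reserve. That gives about five minutes per cell. Spread each condition's 50 cells across three independent preparations.
5. Use the 100x oil objective, 20 nm pixels and single planes, with identical settings throughout. Select cells in confocal mode to limit bleaching.
6. Report the full width at half maximum, brightness and number of puncta. Measure isolated antibody spots on the glass too, as these show the smallest size you can report. Antibodies themselves can add 20 to 30 nm.
7. If you keep the 293s, image directly labeled anti-E1B-55k in a confocal 488 channel and report objects on or inside its shells separately. Confirm key results after E1B-55k knockdown and in an unrelated line.

Let the pilot settle the remaining bookings, leaving out any E1B-55k aggregates. If most assemblies exceed about 250 nm, or counts and brightness would answer your question, Airyscan is faster and works with your present stain. If most are no wider than the isolated antibody spots, report their size as an upper limit and consider dSTORM with Alexa 647 on five to ten cells from your two key conditions.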